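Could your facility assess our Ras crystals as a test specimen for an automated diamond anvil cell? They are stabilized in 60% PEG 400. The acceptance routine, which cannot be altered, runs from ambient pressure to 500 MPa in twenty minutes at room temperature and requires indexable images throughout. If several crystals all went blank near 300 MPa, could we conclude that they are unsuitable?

Your routine drives a lattice quickly through a conformational change. That can abolish diffraction, probably because molecules caught in different shapes no longer form a regular array. In Ras, this makes 300 MPa look like a ceiling, although crystals rested overnight near 200 MPa can go much higher.

The same effect may well cause your blank images. However, you are asking whether the specimen survives a fixed twenty-minute ramp, and what it could tolerate on another schedule cannot change that answer.

So yes, repeated failure would rule these crystals out for this purpose. We'll run the routine as written and report the pressure at which each stops giving indexable images.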